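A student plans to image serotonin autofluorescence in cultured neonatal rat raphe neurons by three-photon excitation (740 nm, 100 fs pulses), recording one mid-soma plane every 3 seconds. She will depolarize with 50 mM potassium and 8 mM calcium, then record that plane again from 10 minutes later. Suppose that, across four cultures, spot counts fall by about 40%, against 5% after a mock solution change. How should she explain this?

The first thing I would weigh is whether spots could leave the plane without releasing anything. The optical section is roughly a micrometre thick, so individual vesicles or clusters will certainly wander out of it over ten minutes. But random movement brings in about as many as it removes, and the mock change shows that baseline movement, drift and bleaching together cost only about 5%.

High potassium could add swelling or directed transport that the mock would miss. However, uniform swelling would have to increase the soma's height by roughly two-thirds to remove 40% of the spots from a section, which would be a conspicuous change. Directed transport would have to move a large share of the population above or below mid-soma and leave it there. Some movement towards the membrane is likely, but that is also a step in secretion, and these conditions strongly favour calcium-triggered fusion. Redistribution may therefore affect the exact percentage, but is unlikely to explain most of the loss.

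She should explain the result as depolarization-evoked release of serotonin from somatic vesicular stores, most likely by exocytosis. The net effect is about 35 percentage points beyond the mock change. She should describe this as a loss of detectable spots in the sampled plane, since spots can contain several vesicles and their number does not translate directly into serotonin released. A short z-stack before and after would extend the estimate to the whole soma, and a calcium-free depolarization would test the proposed calcium dependence.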